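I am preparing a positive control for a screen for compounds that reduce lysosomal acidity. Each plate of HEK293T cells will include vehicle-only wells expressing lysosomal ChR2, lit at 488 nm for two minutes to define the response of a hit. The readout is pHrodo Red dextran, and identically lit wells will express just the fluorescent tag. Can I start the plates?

Photobleaching would be most people's concern, but your tag-only wells will reveal it.

I am more concerned that your standard relies on a leak winning against an uninhibited pump. Leaks carry current, and by discharging the voltage across a membrane they can help a pump gain more than it loses.

In vehicle-only wells V-ATPase is active, and ChR2 acidifies these lysosomes, probably by that route. Your control will brighten while true hits dim, so scoring by resemblance to it would discard the compounds you want.

Change the control before starting. Although ChR2 conducts protons, it raises lysosomal pH only when V-ATPase is blocked. For a light-driven rise without inhibitors, use the lysosomal chloride pump NpHR3.0 at 594 nm. Validate it with lysosomal pHluorin under dim 488 nm imaging, expecting brightening within one to three minutes. An mCherry tag would overlap with pHrodo Red, so either read the screen with pHluorin too, or change the tag and confirm that pHrodo dims.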